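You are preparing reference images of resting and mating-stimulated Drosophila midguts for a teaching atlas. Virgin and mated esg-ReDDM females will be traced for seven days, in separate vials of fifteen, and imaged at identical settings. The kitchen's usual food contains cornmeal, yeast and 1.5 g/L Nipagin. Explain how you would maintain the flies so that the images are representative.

Model answer: A specimen labelled "resting" must be free of other stimuli, yet here the treatment also determines how the living quarters age. In such designs the untreated quarters may deteriorate faster and provoke the very response being illustrated.

Larvae from mated females stir the food, probably suppressing microbes. On unstirred virgin food, a slime can form despite the usual preservative and stimulate intestinal stem cells. The atlas would then present a stressed gut as normal, and mating as doing little.

I would first keep trial vials of virgins and check daily for film. If they stayed clean and renewal was low, the usual recipe would do. Otherwise I would try 3 g/L Nipagin for both groups, matching solvent and confirming normal survival and laying, and supply fresh vials every one or two days. I would take no images from slimy vials. As full renewal normally takes about four weeks, the seven-day virgins should show few new enterocytes.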